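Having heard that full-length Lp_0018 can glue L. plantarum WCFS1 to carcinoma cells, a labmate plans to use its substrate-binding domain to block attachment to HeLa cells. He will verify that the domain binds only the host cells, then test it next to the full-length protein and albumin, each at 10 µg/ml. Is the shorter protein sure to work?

For getting rid of the enhancement, yes. The full-length protein spans bacterium and cell, increasing adhesion about ten to thirty times. The domain lacks the N-terminal region needed to bind bacteria and produces no such rise.

Inhibition is not guaranteed. Most carcinoma lines lose somewhere from a quarter to two thirds of their bound bacteria, but an individual line can lose none. He should run all three treatments as planned and, if the domain matches albumin, try more of it or different cells before ruling out Lp_0018.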